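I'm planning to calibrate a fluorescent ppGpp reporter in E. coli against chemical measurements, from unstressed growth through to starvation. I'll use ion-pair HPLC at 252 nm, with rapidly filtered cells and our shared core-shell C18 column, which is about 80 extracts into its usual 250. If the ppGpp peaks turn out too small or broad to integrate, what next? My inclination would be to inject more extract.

You would be treating a weak peak as a shortage of sample, on equipment that carries the history of everyone's samples. Where residues persist and hold back an analyte, the signal spreads out. Loading more can simply add to the residue.

Your column is already beyond the 30–50 injections at which ppGpp can split into a sharp peak and a flat one. Accumulated divalent metals are the likely explanation, although that is inferred from rescue by a chelator. Measuring the sharp peak alone would assign too little ppGpp to each fluorescence value, and every later reporter experiment would inherit the error.

First check that the column can take pH 8. Give it 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and promptly another 30 mL of 5% acetonitrile. Do your organic wash and reload the ion-pair reagent. Make this routine, trying every 20–25 injections, and judge it with a ppGpp standard.

Your unstressed points may remain invisible even so. Spike extracts across the calibration range, and if they fail, run ppGpp separately on strong anion exchange. Use 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile, and about five OD600 units of cells for basal levels.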